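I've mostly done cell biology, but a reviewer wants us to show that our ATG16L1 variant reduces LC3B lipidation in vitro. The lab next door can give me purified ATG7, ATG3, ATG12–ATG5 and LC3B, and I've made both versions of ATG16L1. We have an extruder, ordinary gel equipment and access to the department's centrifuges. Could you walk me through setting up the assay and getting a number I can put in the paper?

Run a liposome lipidation time course with wild type and variant side by side, and measure the faster-migrating LC3B-II band by Coomassie. First confirm that the LC3B ends at the exposed Gly120, since the full-length precursor needs ATG4 cleavage.

For liposomes, mix 50% DOPC, 30% DOPE and 20% DOPS in chloroform, dry under nitrogen and leave under vacuum for at least an hour. Hydrate to 4 mM in 25 mM HEPES pH 7.5, 150 mM NaCl and 1 mM TCEP, freeze-thaw five times and extrude 21 times through a 100 nm filter. Use them within two days. Avoid sonication, as tiny vesicles allow lipidation without ATG16L1.

Spin both ATG16L1 preps at 20,000 g for 10 minutes, measure their concentrations and compare them on a gel. Preincubate each with equimolar ATG12–ATG5 for 30 minutes on ice. In the same buffer, start with 0.5 µM ATG7, 1 µM ATG3, 0.1 µM of this complex, 10 µM LC3B, 1 mM lipid and 1 mM MgCl2. Warm 80 µL to 37 °C, take a zero sample and add ATP to 1 mM. Remove 10 µL into SDS sample buffer at 2, 5, 10, 20 and 40 minutes, heat and run on a 15% gel, adding 6 M urea if separation is poor. Include no-ATP, no-ATG3 and no-ATG16L1 controls.

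Pilot with wild type first, which should clearly outpace the no-ATG16L1 control. If it finishes within minutes, reduce the complex, because saturation hides defects. If it is weak, raise the complex or DOPE. If your variant affects WIPI2 binding, you will need WIPI2 and about 5% PI3P to see that defect.

ATG7 also makes soluble AMPylated LC3B, which can run with LC3B-II and make a defective variant look active. If the no-ATG3 lane shows a lower band, scale up and stop samples with excess EDTA on ice instead of SDS. Spin at about 180,000 g for 30 minutes, check that the liposomes pelleted, and run equal proportions of pellet and supernatant. Count only the pellet's lower band as LC3B-II.

In Fiji, calculate LC3B-II as a percentage of all LC3B bands, including both fractions if pelleted, and take the slope over the early, linear points. Report the variant's rate relative to wild type, with individual values and SD from three independent experiments, ideally using two protein preps. Matching size exclusion profiles will help convince the reviewer that the variant isn't simply aggregated.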